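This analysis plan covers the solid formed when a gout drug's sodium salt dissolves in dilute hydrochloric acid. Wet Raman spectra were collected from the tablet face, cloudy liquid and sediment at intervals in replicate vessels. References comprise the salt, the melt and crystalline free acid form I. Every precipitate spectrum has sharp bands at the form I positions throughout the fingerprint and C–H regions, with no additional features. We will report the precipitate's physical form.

The usual first move is to assign the solid to its matching Raman reference, and that is appropriate here. Such matching misleads when a band shared with the melt is taken as proof of amorphous drug, since an unreferenced polymorph may share it too. Our spectra instead match a measured crystal throughout, at every sampled location and time. We will therefore tabulate peak positions, allow for intensity differences caused by crystal orientation, and report the precipitate as form I. This assignment needs no additional test of order.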